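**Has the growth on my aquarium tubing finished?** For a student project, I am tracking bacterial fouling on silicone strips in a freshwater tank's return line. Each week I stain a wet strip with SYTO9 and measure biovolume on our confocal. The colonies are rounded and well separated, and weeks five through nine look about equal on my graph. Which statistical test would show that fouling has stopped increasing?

Most people would test the slope of those last weeks, perhaps adding more fields for precision. Neither step can reveal material that never fluoresced. Rounded colonies sometimes light up only around their edges, so a very precise flat line can accompany substantial growth.

Load your stacks in an orthogonal viewer and cut through each week's biggest colonies in XZ and YZ. Arches or rings with dark middles mean your volumes should be treated as minimums. Fill the outlines in each slice, recalculate, and show both versions, because you might be filling real holes. Images alone cannot easily separate cavities from poor dye entry or light loss.

From now on, snip each strip in half. Image one half, and sonicate the other for about three minutes in filtered, dechlorinated water before scraping and rinsing. Measure cell counts or intracellular ATP in the combined liquid, multiply by its volume, and divide by the area sampled. Check for leftover clumps, which lower counts.

If those numbers rise while colonies look hollow, run your trend analysis on them.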